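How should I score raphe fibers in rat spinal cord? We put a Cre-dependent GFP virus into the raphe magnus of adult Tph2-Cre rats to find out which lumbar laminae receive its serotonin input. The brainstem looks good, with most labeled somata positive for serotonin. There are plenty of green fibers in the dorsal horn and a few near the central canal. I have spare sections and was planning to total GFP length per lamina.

Co-stain those spare sections for GFP, serotonin and the serotonin transporter (SERT), and accept a lamina only when its green axons carry one of the two markers. These viruses can be expressed in cells lacking Cre, even with a FLEX design, and non-serotonergic neurons around your injection also project to the cord. A handful could supply your central canal fibers while barely affecting the soma count.

Collect high-resolution confocal stacks in every lamina you hope to report. Look for marker signal running along the same fiber over consecutive optical slices, which excludes chance crossings. For each rat and lamina, calculate specificity as marker-positive GFP length divided by all GFP length.

Keep fibers with GFP alone in an "unconfirmed" column, as they may simply have stained poorly. Nearby GFP-negative serotonin axons at the same depth will show whether the antibodies worked.

In mouse ascending pathways, expect around 1–10% stray axons, but don't assume that holds in rat cord. Injected Cre-negative littermates can expose leak, although they cannot identify any fiber in your experimental rats.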